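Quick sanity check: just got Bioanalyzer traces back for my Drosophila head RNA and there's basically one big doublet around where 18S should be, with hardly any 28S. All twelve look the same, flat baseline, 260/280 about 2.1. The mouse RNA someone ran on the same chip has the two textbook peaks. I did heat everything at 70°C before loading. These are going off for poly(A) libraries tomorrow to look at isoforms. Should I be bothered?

No, that's what good Drosophila RNA looks like. Fly 28S rRNA, like that of most insects, is naturally cut into two similarly sized pieces held together by hydrogen bonds. Heating to 70°C separates them at this "hidden break", and they run close to 18S, giving your doublet. Mouse 28S stays in one piece, and your flat baseline is good evidence that the samples are intact.

Ignore the 28S/18S ratio and any low or missing RIN, since both assume a mammalian-style profile. Real degradation would show as shrinking rRNA peaks with a smear towards the smaller sizes. There's no need to re-extract or rerun, though an unheated aliquot should bring back much of the 28S peak if anyone needs convincing.

Do tell the facility today that this is heat-denatured insect RNA, and attach the traces, so they don't fail it on RIN or shorten the fragmentation as they might for degraded samples. Quantify by Qubit if you haven't, and check that the preps were DNase treated, because genomic DNA can look like intron retention. Around 500 ng to 1 µg per sample is comfortable for most poly(A) kits.

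For isoforms, ask for stranded, full-transcript libraries rather than a 3' counting kit, with paired-end reads of 100 to 150 bp and roughly 40 to 50 million pairs each. Have all twelve prepared in one batch, and send them off as planned.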